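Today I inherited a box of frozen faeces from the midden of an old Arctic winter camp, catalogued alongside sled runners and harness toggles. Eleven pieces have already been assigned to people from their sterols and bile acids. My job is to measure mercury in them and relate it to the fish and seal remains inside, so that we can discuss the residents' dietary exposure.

Harnesses mean dogs, and those dogs probably ate fish, seal and human waste. Before I call any mercury value human exposure, I need independent evidence of whose faeces these are. A human lipid signature can coexist with abundant dog DNA, so even the most ordinary pieces need testing.

I will set aside about 0.25 g of each interior before acid digestion and request roughly 2–4 million shotgun reads. After deduplication, reads of 24 bases or more will be assigned by lowest common ancestor against a broad database. I will record dog and human counts and calculate dog/(dog + human), checking both sets for short fragments and terminal C-to-T changes.

Neither a cutoff nor a mismatch rate is established, so I need blanks, midden sediment and securely identified faeces for comparison. People might also have eaten dog, which gut microbial composition could help distinguish.

Only pieces with matching human lipids and authenticated DNA will enter my exposure summary. Those dominated by dog will be reported as conflicting and possibly canine. Any without usable DNA will remain unconfirmed.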